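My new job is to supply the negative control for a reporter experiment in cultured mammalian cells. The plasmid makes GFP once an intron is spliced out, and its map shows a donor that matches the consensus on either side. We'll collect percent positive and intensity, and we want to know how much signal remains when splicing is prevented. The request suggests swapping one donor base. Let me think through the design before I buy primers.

Those consensus flanks are what catch my eye. In that context, a mouse Vim intron reporter still fluoresces whichever single substitution is made in the first two intron bases. That is known for plasmids in HEK293T and N2a cells. It isn't settled as a rule for other introns or single-copy reporters, but my negative control could well be green.

Why would it survive? Good flanks probably keep U1 paired with the site. Having many plasmid copies might also push a trickle of splicing above the gate, or some mutants may just splice well. None of these explanations has been established, and seeing my mutant glow wouldn't choose among them.

I don't need to choose, since the design comes out the same. Changing both bases turns fluorescence off. That hasn't been shown for every combination, so I'll compare mine with cells given only a transfection marker. If we later want an editing sensor, I'll pick a double mutant that is one edit away from a glowing single mutant. Today I'm ordering primers that replace both donor bases.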